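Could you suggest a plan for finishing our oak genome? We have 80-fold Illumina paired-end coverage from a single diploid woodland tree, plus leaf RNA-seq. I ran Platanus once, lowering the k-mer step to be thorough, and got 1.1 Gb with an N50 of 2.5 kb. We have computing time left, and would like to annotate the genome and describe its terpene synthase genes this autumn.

Hold off on annotation, because much of that 1.1 Gb may be redundant. When a heterozygous genome assembles this poorly, short allelic fragments can inflate it by around half even as real sequence disappears. Changing the step by one can be enough.

1. Obtain haploid size and heterozygosity from a k-mer spectrum of the raw reads. My concern applies from about 1% heterozygosity upward.

2. Rerun with several steps, including those next to yours. Total each assembly at 200 bp and 1 kb cutoffs. A steep drop is a warning, and discarding the small contigs merely conceals it.

3. Give this step the most weight. Map the reads to every candidate, remove duplicates, call variants, and calculate SNPs per base. Separated alleles each attract their own reads, so an inflated assembly looks too homozygous, and its depth falls below read bases divided by haploid size. Keep a contiguous candidate that agrees with step 1.

4. If a trusted assembly is available, align to it. The expanded fraction is [A − R(1 − m)]/A, with A your length, R the reference length, and m the fraction of reference missing.

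5. Count gene predictions without RNA or protein support, which proliferate in shattered drafts. Low BUSCO duplication is no reassurance, since broken copies may score as fragmented or missing.

6. Match terpene synthase regions to your best assembly at 98% identity, counting each reference base once. Relax to about 80% to seek collapsed paralogs. Longer regions with reduced depth and heterozygosity suggest expansion, and the opposite suggests collapse. Reduced depth with raised heterozygosity may mean both, so inspect repeats.

7. Test functional enrichment between candidates, using a common 1 kb cutoff and false-discovery correction. Anything significant is technical, and can occur even with good contiguity.

The evidence for these sizes is narrow and does not come from trees, so let your reruns decide the settings.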